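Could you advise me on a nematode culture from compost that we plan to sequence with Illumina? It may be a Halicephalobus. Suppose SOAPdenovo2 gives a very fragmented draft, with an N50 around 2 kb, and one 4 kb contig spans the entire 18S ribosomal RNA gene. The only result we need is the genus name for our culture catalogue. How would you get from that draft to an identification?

Use the draft you have and identify the worm from its 18S gene in the ordinary way.

Fragmentation matters when a conclusion rests on genome length, copy number or the absence of a gene. In Halicephalobus mephisto, shattered short-read assemblies run about half again too long while missing real sequence, and such questions call for reassembly. Your answer rests on one gene that is present in full. Surplus or missing sequence elsewhere will not change which genus it belongs to.

1. Locate the 18S gene on the contig with a ribosomal RNA finder, or by aligning a known nematode 18S sequence. Extract it in the forward orientation. Expect roughly 1.7 kb.
2. Map the reads to the contig and confirm that they cover the gene continuously and support its consensus. High depth is normal here, because ribosomal genes occur in many copies that usually assemble as one.
3. Search the extracted gene against a public nucleotide database with BLASTN. Give most weight to nearly full-length matches from well-identified specimens, and little to unnamed environmental records.
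4. Download the best matches, representatives of neighbouring genera and an outgroup. Align them with your sequence and trim the ragged ends.
5. Build a maximum-likelihood tree with bootstrap support. Accept the genus if your sequence falls within a well-supported group of its named members, in agreement with the BLAST results.
6. Save the sequence, the accession numbers used and the search date with the culture record, so that someone else can repeat the assignment.

There is no need to try other assembly settings or measure genome-wide heterozygosity for this job. Enter the genus supported by the tree in your catalogue.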